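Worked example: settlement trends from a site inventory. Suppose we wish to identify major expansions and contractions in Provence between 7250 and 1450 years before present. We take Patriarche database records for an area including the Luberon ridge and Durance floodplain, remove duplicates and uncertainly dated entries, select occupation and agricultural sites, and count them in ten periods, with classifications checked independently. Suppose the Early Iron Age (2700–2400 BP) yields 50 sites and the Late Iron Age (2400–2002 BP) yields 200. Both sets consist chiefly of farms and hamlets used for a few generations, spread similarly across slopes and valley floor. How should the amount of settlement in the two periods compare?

Let's start with what a count responds to: how many sites existed at once, how long the period lasted, and what fraction survived and could be dated. Short-lived farms accumulate through a period, and our periods span 300 and 398 years. If settlement had not changed, 50 early sites would correspond to about 66 late ones. We have 200. Per century, that is about 17 against 50, so duration trims a fourfold rise to threefold.

Could erosion or burial supply the rest? Early sites would have to survive at only a third of the later rate. These are adjacent periods with similar kinds of site in similar terrain, both exposed to the same subsequent two millennia. Heavy selective burial should also leave early sites scarce on the valley floor, which we don't see.

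We should also consider dating, since abundant late imported pottery makes sites easier to recognise and retain in our list. That could inflate the rise, but it too would need a threefold advantage to erase it. Much of the Early Iron Age in Provence has its own diagnostic material, including grey monochrome ware and Etruscan and Massaliote amphorae, so a bias that large is not the likeliest reading.

With comparable site sizes and lifespans, we can read this as a substantial expansion: roughly three times as much settlement at a typical moment in the Late Iron Age, from four times as many recorded sites.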